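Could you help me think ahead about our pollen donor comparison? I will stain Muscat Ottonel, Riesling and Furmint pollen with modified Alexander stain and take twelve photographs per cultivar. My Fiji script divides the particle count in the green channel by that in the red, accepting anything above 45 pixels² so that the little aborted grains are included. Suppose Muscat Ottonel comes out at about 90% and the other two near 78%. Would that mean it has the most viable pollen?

That result alone would not show it. Small fuchsin-stained blobs can lie beside viable grapevine grains, and they are common in Muscat Ottonel. They appear in green, where you count viable grains, but not in red, where you count all grains. Your low shared cutoff risks admitting them, and every one admitted raises the percentage. As a matter of arithmetic, 78 viable grains and 12 counted blobs over a total of 100 would read as 90%. The lead could be real, inflated or entirely due to blobs, and your photographs can settle which.

1. Measure the areas of aborted grains, viable grains and any blobs in all three cultivars.
2. Keep the red minimum at 45 pixels² if that retains the aborted grains. The red totals need no blob correction.
3. Give green its own minimum, just below the smallest viable grain. Working grapevine windows are 60–800 pixels² in red and 100–800 pixels² in green, with circularity 0.40–1.00 in both. Derive your own areas, since optics differ, and even with those settings a viable grain can sit right at 100 pixels².
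4. Take a few images per cultivar, including those with the most blobs. Count them with the green minimum at 45 and again at the raised value, and inspect the objects that disappear.
5. Count whole grains in the same images by hand, and compare both automated results with that count within each cultivar. Pooling could hide an error confined to one.

Keep the raised minimum if it removes only blobs, debris or aborted grains and improves agreement. Lower it if viable grains vanish. If nothing changes and both runs match the hand counts, your single cutoff is enough. If blobs survive the highest cutoff that keeps viable grains, score those samples by hand. Rank Muscat Ottonel first only if it still leads in the checked counts.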